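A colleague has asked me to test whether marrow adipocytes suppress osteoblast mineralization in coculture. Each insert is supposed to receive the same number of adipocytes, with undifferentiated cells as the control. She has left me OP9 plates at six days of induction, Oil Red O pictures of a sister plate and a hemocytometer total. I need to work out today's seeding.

The usual approach is to seed whatever floats and throw out the pellet, which here would probably throw out the adipocytes. Weak suppression might then just reflect nearly empty inserts. With six-day OP9, I should anticipate a pellet containing immature through mature cells, approximately 7–40 µm, many wider than 35 µm. For unknown reasons, other cultures can give floating adipocytes, among them human marrow stroma, mouse ear mesenchyme and C3H10T1/2.

The OP9 expectation rests on qualitative evidence, so I need my own accounting. I will hold back some mixed suspension, centrifuge gently, and examine sediment, supernatant and surface for nucleated, lipid-filled cells before anything goes to waste. Counts and diameters, particularly over 30 µm, should reconcile with the held-back sample. Loose oil would suggest damage.

Any floating layer gets collected and washed. Sedimented adipocytes need gentle size sorting, as would a fixed size class, so I will use a micropillar array calibrated on these cells. Then I will reconcentrate gently, identify adipocytes by diameter and droplet form, and calculate seeding from that count.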